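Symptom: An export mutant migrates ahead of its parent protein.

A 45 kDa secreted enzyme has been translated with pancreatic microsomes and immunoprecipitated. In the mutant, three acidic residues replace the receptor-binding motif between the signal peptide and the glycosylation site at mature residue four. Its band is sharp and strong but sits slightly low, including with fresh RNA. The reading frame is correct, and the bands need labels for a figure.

Possible cause: Acidic substitutions can leave an intact sequon unused on a correctly cleaved protein. The parent can be glycosylated despite its adjacent receptor-binding motif. Sequencing cannot reveal this difference.

Action: Replace the acceptor asparagine with glutamine in parent and mutant. Treat all four translations with proteinase K, and electrophorese until the 26 kDa marker exits. Label the mutant "cleaved, unglycosylated" if it matches both standards below the parent and Endo H moves only the parent.

Caution: Experience differs across labs, and some acidic mutants remain glycosylated. Check each one separately.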